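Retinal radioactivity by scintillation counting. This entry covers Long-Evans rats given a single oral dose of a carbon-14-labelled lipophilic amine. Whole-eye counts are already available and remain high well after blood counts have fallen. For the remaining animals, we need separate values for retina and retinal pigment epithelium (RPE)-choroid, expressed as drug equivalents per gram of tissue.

1. Immediately after euthanasia, collect and freeze aqueous and vitreous before enucleating, so the globe does not collapse.
2. **Fix the trimmed eye in 2 mL of 10% neutral buffered formalin for 90 minutes at room temperature.** Fresh retina carries away pigment, whose bound label counts as retinal. If RPE-choroid is 100 times richer, 1% contamination doubles the result. Brief fixation helps the layers part, while longer fixation makes them brittle.
3. Blot, remove the anterior tissues and lens, quarter the cup, and clear the vitreous. Lift the retina, pick off pigment, and reject dirty pieces, since specks matter.
4. Peel RPE-choroid from sclera. Weigh, solubilize and count each tissue with quench correction, because pigment suppresses counts.
5. Confirm separation histologically in spare eyes. Melanin absorbance misses contamination below about 1%.
6. Check drug retention, since supporting evidence is limited. Fix one eye, dissect its partner fresh, and pool retina, RPE-choroid and sclera within each. Recovery is 100 × fixed/fresh concentration. Expect pigmented eyes to retain most drug, although this check cannot exclude retinal loss or movement between layers.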